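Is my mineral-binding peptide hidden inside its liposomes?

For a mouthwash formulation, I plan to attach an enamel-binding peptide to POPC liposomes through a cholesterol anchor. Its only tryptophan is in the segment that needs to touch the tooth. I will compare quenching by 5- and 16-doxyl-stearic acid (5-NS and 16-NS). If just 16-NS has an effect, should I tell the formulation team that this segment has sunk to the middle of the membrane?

Assign no depth from that result, and test water exposure directly. Self-assembling, PEG-linked VIKI peptides with cholesterol or tocopherol tags give the same pattern in POPC with their tryptophan at least partly exposed. Whether your sequence behaves likewise is unsettled, so the pattern establishes neither burial nor exposure.

1. Prepare 5 μM peptide in buffer and in 0.5 mM POPC, plus matching untagged samples. Excite at 290 nm, add acrylamide stepwise, and fit intensity against its concentration using I0/I = 1 + Ksv[Q]. Acrylamide has little access to a bilayer's interior.
2. Find how 2 mM POPC moves the emission center of mass of 10 μM peptide in 2 μM dodecyl maltoside. Nonpolar surroundings usually move it blue.
3. Add peptide gradually to liposomes stained with di-8-ANEPPS. A drop in the 455/525 nm excitation ratio at 670 nm emission, beyond solvent and free-cholesterol controls, confirms binding.

Base your message to the team on those measurements. When Ksv keeps most of its buffer value and emission moves red, report at least partial exposure, averaged over bound and free peptide, and keep the design in development.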